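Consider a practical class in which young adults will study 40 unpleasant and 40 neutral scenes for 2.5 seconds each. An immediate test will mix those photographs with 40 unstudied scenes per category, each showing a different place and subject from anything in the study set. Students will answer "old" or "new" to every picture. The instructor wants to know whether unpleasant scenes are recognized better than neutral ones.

Most people would first subtract false alarms from hits and compare the categories, and here that is the right analysis.

Scoring becomes a problem when a test includes lookalikes of studied pictures and the aim is to say which category is better distinguished from them. In young adults tested immediately on scenes with "old," "similar" and "new" options, scoring "new" answers to lookalikes favors neutral scenes, while scoring "similar" answers favors emotional ones. Because the better measure has not been determined, such experiments need both scores, and an independent test if they disagree.

In this class, every unstudied picture shows a different place and subject. There are no lookalikes, so there are no answers to lookalikes that could be scored in competing ways. Whatever causes the reversal, it has nothing to act on in this design. The question concerns ordinary recognition, which two responses measure directly.

1. Present the study scenes in random order, with the same exposure for both categories.
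2. Give everyone the same instructions: "old" means that the picture appeared earlier, and "new" means that it did not. Shuffle studied and unstudied pictures together at test.
3. For each student and category, calculate the hit rate, which is the number of studied scenes called "old" divided by 40.
4. Calculate the false alarm rate, which is the number of unstudied scenes in that category called "old" divided by 40. Keep the categories separate, because students can be more willing to say "old" to one kind of picture.
5. Subtract the false alarm rate from the hit rate to obtain the recognition score.
6. Take each student's unpleasant-minus-neutral difference, and report the mean with its confidence interval, alongside the hit and false alarm rates.

Describe the outcome as a comparison of recognition, and run the class with the two-response test as planned.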